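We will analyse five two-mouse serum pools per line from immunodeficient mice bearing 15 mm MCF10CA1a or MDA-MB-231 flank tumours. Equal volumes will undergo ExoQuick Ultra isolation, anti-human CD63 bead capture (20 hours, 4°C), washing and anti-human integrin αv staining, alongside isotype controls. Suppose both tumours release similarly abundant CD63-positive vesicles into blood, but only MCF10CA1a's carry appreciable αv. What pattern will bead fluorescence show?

I first want to know what ends up on the beads. Most vesicles in these sera will come from the mouse, including many released by platelets during clotting, and ExoQuick Ultra will recover them along with the tumour's. If the beads captured them efficiently, they could crowd out human vesicles. However, the commonly used anti-human CD63 monoclonals discriminate well against mouse CD63, whose extracellular region differs substantially. Detection also uses an anti-human antibody, so a false αv signal would need both host material that survives washing and staining of that material. Any such background should be broadly similar in the two groups, making it an unlikely source of a difference between lines.

I also wonder whether enough tumour material will be present. A 15 mm tumour is a large burden for a mouse, and overnight capture concentrates vesicles from the pooled serum onto a small surface. The signal may be weaker than with culture-derived vesicles, but I see no particular reason for it to vanish. Since both tumours supply similar amounts of CD63-positive vesicles, equal serum volumes should give comparable loading. Residual polymer or serum protein could add some stickiness, but the kit's cleanup and the bead washes should keep that small.

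I therefore expect the MCF10CA1a pools to shift the bead population to higher αv fluorescence, above both their isotype controls and the MDA-MB-231 pools, which should sit at or near isotype background. The size of the shift cannot be predicted from these facts. The low MDA-MB-231 signal would reflect captured vesicles with little αv, and staining a parallel aliquot for human CD63 should give similar signals in both groups. Serum from tumour-free mice should remain at background, confirming the species specificity of the antibody pair.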